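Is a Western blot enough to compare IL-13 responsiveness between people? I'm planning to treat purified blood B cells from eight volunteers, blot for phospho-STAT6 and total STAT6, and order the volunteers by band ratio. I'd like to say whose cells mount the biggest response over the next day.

Not by itself. On limited donor evidence, an occasional person's B cells phosphorylate STAT6 strongly yet fail to induce CD23, and your blot would rate them highly.

Blot an aliquot at 30 minutes and keep treated and untreated cultures for one day. Stain both for viability, CD19 and CD23, then subtract the untreated CD23-positive percentage from the treated one. Plot that difference against your band ratios, and retest any mismatch in viable cells. If they agree, the blot will serve. If the mismatch persists, order your volunteers by CD23 induction, since you're asking about the next day.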